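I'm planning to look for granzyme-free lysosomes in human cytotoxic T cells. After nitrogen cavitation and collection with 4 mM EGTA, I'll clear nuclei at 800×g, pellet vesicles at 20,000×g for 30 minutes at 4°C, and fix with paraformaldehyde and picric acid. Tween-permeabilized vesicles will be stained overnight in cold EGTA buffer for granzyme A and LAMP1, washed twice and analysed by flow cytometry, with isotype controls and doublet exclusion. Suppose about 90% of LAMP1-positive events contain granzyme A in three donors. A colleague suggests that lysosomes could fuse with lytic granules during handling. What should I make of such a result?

I'd start with what fusion would require. If half the LAMP1-positive vesicles were originally granzyme-free, nearly 90% of those would have to merge with granules to give this result. Lysosomal fusion needs tethering factors, primed SNAREs and warmth, and is promoted by calcium. Here cytosol and ATP are diluted, calcium is chelated, the vesicles are cold, and the overnight incubation follows fixation. Pelleting brings membranes together, but contact alone doesn't fuse them. I can't see fusion approaching the required scale.

I take sticking a little more seriously, because fixation could crosslink neighbours, and doublet exclusion is weak for particles this small. Still, starting from the same equal mixture, random clumps would need to average three or four vesicles to reach 90%. Provided the pellet is dispersed before fixation and the sample is run dilute, I'd expect a modest contribution, with heavy clumping showing up in scatter.

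Then I ask whether the isotype really matches the background. It accounts for nonspecific antibody binding, but not for granzyme A released from broken granules and adsorbed onto other vesicles. That error wouldn't cancel. However, cavitation leaves most granules intact, and released enzyme is diluted and largely discarded with the supernatant. I'd expect a dim coating at most, which would hardly mimic the signal from a packed granule.

I would take the result at face value: most detectable LAMP1-positive vesicles in these cells contain granzyme A, consistent with lytic granules being their main lysosomal compartment, and fusion during handling is an unlikely explanation. That applies to vesicles that pellet at 20,000×g and exceed the cytometer's threshold. The remaining 10% are candidates for granzyme-free lysosomes, although they could also be late endosomes, emptied granules or granules containing other granzymes, so I'd stain for granzyme B and perforin before naming them.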